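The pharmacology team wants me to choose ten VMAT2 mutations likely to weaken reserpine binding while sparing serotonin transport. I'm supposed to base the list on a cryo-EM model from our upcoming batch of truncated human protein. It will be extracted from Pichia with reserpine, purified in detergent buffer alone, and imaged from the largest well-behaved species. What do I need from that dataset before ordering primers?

I need reserpine actually in the map, and the batch as designed can't be counted on for that. The large species produced this way contains host cytochrome c oxidase plus an empty VMAT2 turned toward the lumen. Reserpine-bound VMAT2 opens toward the cytoplasm. If I docked the drug into the empty model, I would be picking all ten mutations from the wrong pocket geometry.

My main request, then, is that the purified complex sit in 100 µM reserpine on ice for 2 hours before freezing. Binding at that point doesn't require a proton gradient. We should continue extracting with drug too, because the oxidase-bound particle provides the resolution I need for side chains.

Given the disagreement among labs, I'll ask for LC-MS occupancy on our batch before and after treatment, with unbound drug cleared and a competitor control for detergent background. A gel and host-protein mass spectrometry will establish what the large species contains. I'll choose residues from the redosed structure and order primers once I can see ligand density beside them.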